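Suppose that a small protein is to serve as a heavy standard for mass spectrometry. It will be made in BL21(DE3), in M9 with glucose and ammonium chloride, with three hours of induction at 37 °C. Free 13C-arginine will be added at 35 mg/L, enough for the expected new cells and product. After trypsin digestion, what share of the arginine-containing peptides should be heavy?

The dose comes from a budget that counts only the intended uses of a nutrient, and the cells can also make that nutrient themselves. Such a budget predicts complete labeling only if internal production stops and nothing is spent elsewhere. If either assumption fails, unlabeled material fills the gap while growth looks normal.

Here the internal supply is arginine made from glucose and ammonium. Added arginine inhibits that synthesis, but some may be diverted, perhaps into polyamines, although this is unproven. The standard could well be mostly light. Counting it as fully heavy would then overestimate the protein in every sample.

The shape of the response cannot be derived from the budget. In ordinary E. coli it can be sigmoidal, staying low up to about 40 mg/L and exceeding 85% at 80–120 mg/L. Expect poor labeling at 35 mg/L, and use 100–120 mg/L instead, added at an OD600 of 0.6, 30 minutes before induction. Results differ between laboratories, so digest the standard alone, measure its heavy and light peptides, and correct for the light fraction before quantifying anything.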